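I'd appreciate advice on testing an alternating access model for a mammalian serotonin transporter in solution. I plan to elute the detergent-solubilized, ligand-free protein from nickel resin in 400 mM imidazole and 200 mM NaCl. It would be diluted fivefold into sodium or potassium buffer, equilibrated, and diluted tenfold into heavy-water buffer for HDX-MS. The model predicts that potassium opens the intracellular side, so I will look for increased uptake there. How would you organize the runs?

The 400 mM imidazole is what catches my eye, because nothing in your plan removes it. You would have 80 mM during equilibration and 8 mM during labeling, along with 40 mM and then 4 mM NaCl in the potassium arm.

Human serotonin transporter in detergent takes up more deuterium in several regions when potassium samples contain imidazole. Sodium samples show no substantial change. That imbalance produces increased uptake in potassium, the very kind of signal you would count as support. Expect it in your preparation, and check its size as follows.

1. Make one batch, and reserve some eluate for your original dilution scheme.
2. Split the rest and dialyze it into the sodium and potassium buffers, with several buffer changes. Match the detergent, pH and total salt.
3. Divide each dialyzed sample. Leave one part alone, and give the other pH-matched imidazole at 80 mM for equilibration, falling to 8 mM on labeling.
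4. Label all six conditions in triplicate at two or three times, at matched protein concentration. Both ions need the full set, because a sodium control can look clean while the potassium arm is biased.
5. Within each ion, compare diluted with dialyzed protein. A gap beyond your replicate error means the preparation matters.
6. Compare the add-back with those two. This tells you how much of any gap returns with imidazole alone.
7. Calculate potassium minus sodium from the dialyzed samples without additions.

Watch TM1b, part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix, but don't strike them from the analysis. Potassium still increases uptake in loop 3 and intracellular TM12 after dialysis, and the latter bears directly on your prediction.

Judge the model on the differences from step 7, and leave out any apparent opening seen only in diluted eluate.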